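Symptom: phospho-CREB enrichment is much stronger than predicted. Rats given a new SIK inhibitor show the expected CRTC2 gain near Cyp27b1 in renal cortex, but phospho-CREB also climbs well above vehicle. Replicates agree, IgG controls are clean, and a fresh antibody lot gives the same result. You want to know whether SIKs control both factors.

Possible cause: The compound may have raised parathyroid hormone (PTH), stimulating the pathway from above its target. This is not seen consistently across laboratories, so test it directly.

Remedy: Follow serum PTH and FGF23 between 30 minutes and 24 hours, including hours one to three and tissue collection. Repeat the ChIP with a structurally different SIK inhibitor that recruits CRTC2 without elevating PTH. If phospho-CREB increases only when PTH does, the signal is probably secondary. Before assigning a mechanism, check that PTH receptor blockade removes it while sparing CRTC2 recruitment.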